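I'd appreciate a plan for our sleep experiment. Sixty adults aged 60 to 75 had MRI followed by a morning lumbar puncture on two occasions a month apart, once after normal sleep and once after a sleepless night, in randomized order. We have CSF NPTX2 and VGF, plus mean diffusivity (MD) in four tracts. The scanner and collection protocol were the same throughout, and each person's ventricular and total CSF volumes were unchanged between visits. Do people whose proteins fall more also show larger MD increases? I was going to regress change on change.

Your change-on-change regression suits this question. CSF protein and MD associations become hard to interpret when the observations being compared differ in ventricular size, because larger ventricles may dilute proteins and add fluid to white matter voxels. You are comparing each person with themselves, and their fluid volumes did not change. Ventricular enlargement therefore cannot be driving the paired differences, and you need no ventricular covariate.

1. Check the assay quality and the scans for motion. Ideally, each person's two samples should have been run on the same plate. Settle exclusions before looking at any associations.

2. Register both scans to a within-person template and apply the same tract masks, with your usual fractional anisotropy threshold, so that you compare the same tissue at both visits.

3. Calculate the sleepless value minus the rested value for each protein and for MD in each tract. Use participants with complete pairs, and say how many were left out.

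4. Plot MD change against protein change to look for curvature and extreme points.

5. For each protein and tract, fit MD change ~ protein change + age + sex + visit order. A negative protein coefficient means that larger falls in protein accompany larger rises in MD.

6. Inspect the residuals, and check that no single participant determines the slope.

7. Correct for your eight tests with a procedure chosen in advance, such as Benjamini–Hochberg. Report all eight coefficients with 95% confidence intervals. Difference scores can be noisy, so a wide interval around zero is inconclusive.

If the slopes are convincingly negative, report that decreases in these proteins accompany increases in white matter diffusivity after sleep loss. As with any such correlation, that does not show that one change causes the other.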